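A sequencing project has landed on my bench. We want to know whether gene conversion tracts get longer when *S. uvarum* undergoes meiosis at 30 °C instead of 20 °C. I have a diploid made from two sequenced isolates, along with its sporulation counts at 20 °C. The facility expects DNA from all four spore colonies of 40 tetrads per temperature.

Most people would begin by shaking cells in acetate, but 30 °C is near this species' ceiling, where liquid could leave me almost nothing to sequence. Solid medium can turn scarce sporulation into a majority of cells without weakening the heat treatment. I'll grow the diploid in YPD at 25 °C, transfer it in water onto acetate sporulation agar, and give both temperature groups ten days there. Strains vary and this cross is untested, so I'll check its yield of complete tetrads on plates and in flasks before promising the facility a date.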